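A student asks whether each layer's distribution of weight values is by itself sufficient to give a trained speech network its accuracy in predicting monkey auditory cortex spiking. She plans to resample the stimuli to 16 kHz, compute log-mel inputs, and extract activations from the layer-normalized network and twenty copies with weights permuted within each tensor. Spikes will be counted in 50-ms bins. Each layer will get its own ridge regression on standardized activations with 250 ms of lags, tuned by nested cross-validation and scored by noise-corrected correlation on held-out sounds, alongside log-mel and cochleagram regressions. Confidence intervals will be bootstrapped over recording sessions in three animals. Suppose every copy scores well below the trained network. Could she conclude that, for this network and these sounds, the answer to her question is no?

The claim under test is one of sufficiency. If each layer's distribution of weight values were enough, networks sharing those distributions should predict spiking about as well as the trained one. Permuting within each tensor preserves the values exactly while destroying their arrangement, so it tests that claim directly.

One concern is that shuffling could make activations explode or vanish, producing poor scores for a trivial numerical reason. Layer normalization limits such drift, and standardizing the activations removes remaining scale differences before regression. Shuffled features might also need different regularization, but every layer receives its own fit with nested tuning. They might still be more redundant or less informative, but that would be a consequence of losing the arrangement, which is the effect being tested.

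Another concern is that permutation destroys many things together, including learned filters, correlations between weights and alignment between layers. That would prevent her from identifying which structure matters, or from claiming that speech training specifically is necessary. Her question requires neither claim. Likewise, a freshly initialized network would help show whether the trained distributions offer any benefit, but is not needed to show that they fall short of the full accuracy.

An unlucky shuffle is an implausible explanation when all twenty copies score well below the original. Resampling removes frequencies above 8 kHz, which monkeys hear, and 50-ms bins discard fine timing, but these limits apply equally to every network. The lags, held-out sounds and noise correction are also shared, so none is likely to create the gap. Three animals limit generalization without undermining the comparison on these recordings.

She could conclude with high confidence that, for this network, these sounds and this linear measure of prediction, the weight distributions alone are not sufficient. The risk that an artifact would produce so large and consistent a gap is low, and she should go ahead as planned.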